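Antibody staining is used to confirm that a fluorescent reporter marks the cells making a particular protein. If the reporter carries a fragment of that protein, however, the antibody may detect the reporter itself. Near-perfect overlap then says nothing about accuracy.

Yeast exposed to a killer strain are scored by clearing, death staining and colony counts. Cells that merely change shape escape all three, since each measures death or inhibition. In both examples, agreement is built into the choice of tests.

Exercise

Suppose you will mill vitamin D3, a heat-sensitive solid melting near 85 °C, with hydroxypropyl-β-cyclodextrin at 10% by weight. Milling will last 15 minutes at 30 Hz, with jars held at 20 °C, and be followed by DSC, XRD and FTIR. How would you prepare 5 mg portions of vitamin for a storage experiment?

Solution

Like the yeast scores, these methods cover one kind of outcome, here a changed solid. Like the overlap, their agreement can arise whether or not things went well. Vitamin lost in milling could go unnoticed and later be blamed on storage.

Cooling does not guarantee survival: lipoic acid can fall by about 40% while appearing successfully complexed. Any loss of vitamin D3 has to be measured. Assay fresh powder by HPLC alongside an unmilled mixture, then divide 5 mg by the measured loading. A loading of 8%, for example, would require 62.5 mg instead of 50 mg. If substantial loss persists after checking extraction and jar rinses, evaluate spray-drying or freeze-drying.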